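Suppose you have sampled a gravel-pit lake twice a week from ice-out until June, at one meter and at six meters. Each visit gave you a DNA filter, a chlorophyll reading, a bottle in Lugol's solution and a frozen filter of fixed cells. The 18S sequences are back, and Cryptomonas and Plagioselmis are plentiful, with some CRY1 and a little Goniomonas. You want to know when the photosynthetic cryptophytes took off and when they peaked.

Most of you would delete the known heterotrophs, CRY1 and Goniomonas, and plot the rest. But cells without chloroplasts apparently get assigned to photosynthetic genera too, and they can be abundant. Your earliest "bloom" might consist of bacterial grazers.

So draw the curve from cells in which you have seen a plastid. Label the fixed cells by CARD-FISH, an amplified fluorescent hybridization, with the general cryptophyte probe CryptoB. Counterstain with DAPI and score every labeled cell for chloroplast autofluorescence. Check the probe's specificity, and make sure known phototrophs still glow after processing.

Now divide plastid-bearing labeled cells by all DAPI-stained eukaryotes, and multiply by eukaryotes per milliliter. Plot that for each depth, with colorless cells and reads as separate lines, and compare the peaks with chlorophyll.

Could you count one date and rescale the reads? No, because the pigmented fraction shifts through the spring. The evidence for these hidden cells is thin, and their affiliation is inferred, but scoring the whole season will show whether your lake has them.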